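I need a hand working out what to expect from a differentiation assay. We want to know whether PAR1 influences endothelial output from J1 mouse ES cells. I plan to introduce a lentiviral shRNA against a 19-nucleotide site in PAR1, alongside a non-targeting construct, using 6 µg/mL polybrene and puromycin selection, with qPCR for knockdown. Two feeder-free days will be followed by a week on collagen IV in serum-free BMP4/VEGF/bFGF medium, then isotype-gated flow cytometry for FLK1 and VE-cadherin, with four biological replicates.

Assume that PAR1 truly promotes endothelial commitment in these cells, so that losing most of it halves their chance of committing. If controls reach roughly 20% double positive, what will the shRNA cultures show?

Halving the chance of commitment should take you from roughly 20% to roughly 10% FLK1/VE-cadherin double-positive cells, provided the hairpin removes most of the PAR1. Puromycin should leave few untransduced cells to dilute the effect, and your qPCR will check the depth of knockdown.

What could shift that figure is the hairpin silencing other genes or otherwise disturbing the cells. Both arms share the virus, polybrene, selection and general burden of hairpin expression, so those effects are already built into the control's 20%. Sequence-specific silencing is not shared, but it would have to hit something that substantially alters endothelial differentiation or survival. To hide your effect, it would need to roughly double the output. That possibility is why a second hairpin or a rescue helps when proving an unknown cause, but here PAR1's role is given, and nothing suggests such a hit.

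The straightforward prediction therefore holds. Expect about 10% double-positive cells in the shRNA cultures, with the four replicates scattered around half their matched controls.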